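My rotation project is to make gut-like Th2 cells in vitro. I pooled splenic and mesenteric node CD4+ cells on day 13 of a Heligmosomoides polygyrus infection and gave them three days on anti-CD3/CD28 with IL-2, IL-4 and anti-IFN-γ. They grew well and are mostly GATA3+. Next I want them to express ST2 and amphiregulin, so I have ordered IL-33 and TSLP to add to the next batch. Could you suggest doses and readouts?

Change the base culture first by removing anti-CD3/CD28. Your donors did the priming for you, and the antibodies now suppress the transition you want. They give healthy GATA3+ growth, but even with IL-33 you will finish with a smaller share and a smaller count of ST2+ cells than without them.

Start from a fresh harvest. Put 600,000 total CD4+ cells in 1.2 mL of complete RPMI per well of an uncoated 12-well plate. On day 0, add mouse IL-33 at 25 ng/mL and human IL-2 at 100 U/mL, then wait five days. IL-4 and anti-IFN-γ are dispensable, and substituting worm antigen for the antibodies also gives ST2-negative cells. Your TSLP will improve recovery only if you buy IL-25 as well and use 25 ng/mL of each.

Keep your previous recipe and IL-2 alone as controls. Count GATA3+ST2+FOXP3− cells, look for increased CCR8, and measure amphiregulin in the medium. Secretion is more informative than intracellular staining, because IL-2-only cells can stain positive after PMA/ionomycin while releasing essentially none in culture. Call the product tissue-resident-like, since its ability to settle in tissue remains unproven.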